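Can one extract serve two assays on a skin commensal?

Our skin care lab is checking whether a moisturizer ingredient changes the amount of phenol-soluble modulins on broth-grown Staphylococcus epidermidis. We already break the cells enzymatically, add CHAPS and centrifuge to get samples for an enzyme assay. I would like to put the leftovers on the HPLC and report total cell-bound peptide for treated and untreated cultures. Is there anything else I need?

Best answer: Reusing a cleared lysate is common, but it may undercount these peptides, so don't call it a total. In S. aureus, lysis before CHAPS recovers less than washing whole cells, possibly through adsorption to freed proteins or lipids. That evidence is slim and may not transfer to your species. Split a fresh pellet, lyse one half as usual, and vortex the other intact in 2% CHAPS for 10 minutes. Clear both at 20,000g for 5 minutes and compare equal culture equivalents. Base your surface measurement on the intact-cell wash.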